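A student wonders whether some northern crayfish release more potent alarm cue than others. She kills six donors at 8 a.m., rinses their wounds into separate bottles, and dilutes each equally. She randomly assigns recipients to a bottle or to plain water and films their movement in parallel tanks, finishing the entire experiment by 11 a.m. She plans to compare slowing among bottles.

**When does collecting fresh cue cause trouble?** It does so when testing spans many days with a new donor each day. Donor and day become confounded, and extra animals die. Freezing aliquots of one three-donor pool avoids both costs.

**Does that apply here?** No. Everything happens within three hours, inside the roughly 3.5-hour working window. Pooling would also erase the differences she is studying.

**How should she proceed?** She should compare (after − before)/before among her fresh bottles as planned. Because responses vary between labs, she should check each against water.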